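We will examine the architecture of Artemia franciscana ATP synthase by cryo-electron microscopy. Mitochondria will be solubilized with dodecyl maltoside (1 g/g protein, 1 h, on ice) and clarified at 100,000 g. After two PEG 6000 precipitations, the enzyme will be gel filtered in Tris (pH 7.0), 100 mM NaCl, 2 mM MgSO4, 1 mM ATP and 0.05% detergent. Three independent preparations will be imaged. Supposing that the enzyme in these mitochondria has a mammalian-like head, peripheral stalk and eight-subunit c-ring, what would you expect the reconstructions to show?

The reconstructions should show intact, mostly monomeric ATP synthase resembling the mammalian enzyme: an α3β3 head, a central stalk seated on the c8-ring, and a peripheral stalk connecting the head to the membrane region beside subunit a. Classification will probably separate up to three main rotational states.

Extraction could in principle detach the head from the membrane motor, but it would have to damage most particles to alter this picture. Brief, cold dodecyl maltoside treatment is mild, although it usually separates dimers. Gel filtration depletes fragments, and remaining broken particles are recognizable and excluded during classification. The three preparations should therefore agree on the same fully assembled architecture.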